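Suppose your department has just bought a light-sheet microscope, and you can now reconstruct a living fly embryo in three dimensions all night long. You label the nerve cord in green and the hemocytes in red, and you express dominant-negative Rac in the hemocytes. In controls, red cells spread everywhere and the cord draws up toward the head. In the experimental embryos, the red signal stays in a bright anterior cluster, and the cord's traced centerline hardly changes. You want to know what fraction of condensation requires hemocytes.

That bright cluster is what a matrix biologist would point at. Those are living cells, the embryo's main suppliers of collagen IV, and they are unloading it all at one end. A head-to-tail gradient that should be fleeting grows steep. The gut herniates, the cord twists out of shape, and shortening almost ceases. Yet an embryo with no hemocytes manages some shortening. Your experiment therefore overstates the requirement, however good the optics are.

So get rid of the cells. Choose a serpent allele in which they never form, or kill them with an early hemocyte GAL4 and UAS-hid. The mutant is the established route, and hid you must validate yourself. Keep the green label independent of GAL4, and use a marked homolog to pick out control siblings.

Next, prove they are gone. Stain a second batch at stages 13–14 and again later, and search the entire embryo, head first. Ideally, show that collagen is low on the cord and has not piled up in front. If cells survive, drive expression harder or call it partial depletion, which probably understates dependence.

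Now image from stage 15, recording the tail tip and centerline length every few minutes. You need roughly three hours of quick tail-to-head movement and nine of slower shortening from both ends, each compared at the same age. Watch from the first frame for hernias and kinked or severed cords. Say how often they occur, and treat those embryos as a separate group.

Finally, divide the length lost by the starting length, and call that S. Your answer is 1 − S(depleted)/S(control). It includes every hemocyte job, even clearing corpses.

The evidence for this bias rests on few embryos, and collagen may not explain all of it. You can check by imaging trapped and hemocyte-free embryos together, then asking whether dominant-negative collagen IV eases the extra defect, with UAS transgene numbers kept equal.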